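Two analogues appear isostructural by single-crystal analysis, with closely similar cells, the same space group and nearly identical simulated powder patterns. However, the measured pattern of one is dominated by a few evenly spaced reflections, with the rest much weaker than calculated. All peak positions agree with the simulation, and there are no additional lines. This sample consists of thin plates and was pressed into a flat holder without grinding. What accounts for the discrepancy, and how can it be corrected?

This is preferred orientation. Thin plates pressed into a holder lie flat, and in reflection geometry only planes parallel to the sample surface diffract. Successive orders from the plate face, such as the 00l series, therefore dominate and give the evenly spaced peaks. The matching positions and absence of extra lines support your isostructural assignment.

Grind the sample gently for a minute or two, ideally to around 10 µm, and side-load it or sprinkle it onto a lightly greased zero-background plate without pressing. Mixing in roughly an equal volume of amorphous silica helps with stubborn plates, at the cost of more background. Keep some unground material, since grinding can broaden peaks or change the form.

If transmission geometry is available, a spinning 0.5 to 0.7 mm capillary is the most reliable remedy. Spinning a flat holder in its own plane won't cure the problem, because the plates remain flat.

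To use the existing scan, index the strong peaks and apply a March-Dollase correction along that direction in a Rietveld fit, keeping the atomic coordinates fixed. The parameter should refine below 1 for plates in this geometry. If the texture is too severe for that, a Pawley or Le Bail fit will still show that the bulk has the expected cell.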